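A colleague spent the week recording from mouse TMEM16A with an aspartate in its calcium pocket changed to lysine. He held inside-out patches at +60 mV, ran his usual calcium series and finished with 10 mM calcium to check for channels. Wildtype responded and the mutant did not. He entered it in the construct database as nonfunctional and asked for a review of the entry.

The entry is premature, because his check depends on the site he altered. He needs the activator most resistant to that alteration, whatever its rank on wildtype. Cadmium, though about a thousandfold weaker than calcium normally, can open TMEM16A mutants unresponsive to 10 mM calcium or strontium, and requires no added cysteine. He should repeat the recordings, ending with chelator-free 10 mM CdCl₂. If a current appears, washes out and is missing from untransfected patches, the entry should read "functional, with impaired calcium activation." If none appears, it should read "undetermined."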